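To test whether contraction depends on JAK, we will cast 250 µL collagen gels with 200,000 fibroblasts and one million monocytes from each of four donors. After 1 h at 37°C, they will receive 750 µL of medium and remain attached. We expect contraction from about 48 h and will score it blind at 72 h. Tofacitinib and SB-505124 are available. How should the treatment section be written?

The draft contains two days in which nothing visible happens. A quiet interval like this can conceal a succession of signals, and an inhibitor's effect may depend on where in that succession it is introduced. Choosing one time for convenience risks mistaking a poor schedule for an irrelevant pathway.

Here the natural choice, adding everything with the medium, would probably yield a false negative for JAK. Tofacitinib at 1 µM leaves contraction intact when given at 0 h, but largely prevents it at 24 h. The TGF-β receptor inhibitor SB-505124 is effective at the earlier time and not the later. Why early tofacitinib fails is unknown, and the best hour isn't established, so write the comparison into the protocol.

1. Cast drug-free, and assign each donor triplicate vehicle, early and delayed gels.
2. When the medium goes on, at 0 h, give the early arm 10 µL of 100 µM tofacitinib and the others vehicle. Give separate gels 5 µM SB-505124 as an inhibition control.
3. At 24 h, verify that vehicle gels are uncontracted. Without replacing the medium, give the delayed arm the same tofacitinib dose and the others vehicle.
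4. At 72 h, compare percent contraction using paired donor means, with delayed versus vehicle as the primary test.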